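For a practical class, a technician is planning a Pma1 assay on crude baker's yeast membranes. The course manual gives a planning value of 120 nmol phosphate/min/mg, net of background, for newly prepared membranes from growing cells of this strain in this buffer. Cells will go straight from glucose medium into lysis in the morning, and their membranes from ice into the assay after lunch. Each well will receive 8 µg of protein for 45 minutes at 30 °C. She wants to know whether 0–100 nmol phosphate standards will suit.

Question 1. When would a reference activity badly overpredict the Pma1 signal?

It does so when cells have been starved of glucose or membranes have been stored frozen. The first can cost about 80% and the second about half, even with glycerol, although the amounts depend on conditions. Together they can leave only oligomycin-sensitive background in the measurable vanadate response.

Question 2. Should the technician discount the manual's value for those reasons?

No. Her material passes from glucose-fed culture to assay within the day, with neither starvation nor freezing. It matches the material that the manual describes, so she can use the value as written.

Question 3. How much phosphate should she expect, and are the standards suitable?

Phosphate equals specific activity × mg protein × minutes, so Pma1 should release 120 × 0.008 × 45, or about 43 nmol. This falls near the middle of the curve and leaves room for phosphate from other ATPases. She should go ahead with the planned load, time and standards, using her normal inhibitor controls.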